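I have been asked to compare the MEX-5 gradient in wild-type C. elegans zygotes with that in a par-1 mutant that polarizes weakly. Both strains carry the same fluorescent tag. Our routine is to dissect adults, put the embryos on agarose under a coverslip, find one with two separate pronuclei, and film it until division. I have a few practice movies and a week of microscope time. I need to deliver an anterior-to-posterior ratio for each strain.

A weakly polarizing zygote can give variable results if it is compressed while establishing polarity, and even a gentle agarose mount compresses it. Wild type generally copes, so treating my strains identically won't cancel the effect.

I therefore need polarization to happen in the uterus. I'll have the microscope and a 2% pad ready, dissect in M9, note when the coverslip lands, and stage immediately in transmitted light. In both strains, I'll keep only zygotes already at maternal pronuclear migration or later at that moment. Our two-pronuclei criterion lets in embryos that are too young. If I find only young or doubtful ones, I'll dissect again, since waiting leaves them polarizing under pressure.

Only then will I view fluorescence, imaging the midplane at nuclear envelope breakdown. My ratio is (A − B)/(P − B), using mean intensities in fixed anterior and posterior windows and background B from untagged embryos.

This precaution rests on experience with one allele. I'll plot ratio against mounting stage, and if my earliest mutants look shifted or scattered, I'll repeat with a later cutoff for both strains.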